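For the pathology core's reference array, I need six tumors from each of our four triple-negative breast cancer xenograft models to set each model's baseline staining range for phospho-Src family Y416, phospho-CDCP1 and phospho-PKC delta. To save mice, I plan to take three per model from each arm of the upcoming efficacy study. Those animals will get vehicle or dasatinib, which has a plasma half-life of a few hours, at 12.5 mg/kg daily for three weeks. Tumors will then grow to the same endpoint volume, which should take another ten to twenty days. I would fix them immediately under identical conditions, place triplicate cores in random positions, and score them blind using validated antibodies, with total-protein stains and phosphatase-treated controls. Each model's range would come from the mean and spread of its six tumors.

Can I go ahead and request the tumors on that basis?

All three of your markers lie in the pathway that dasatinib inhibits. Src family kinases phosphorylate CDCP1, which recruits PKC delta for phosphorylation in turn. Half of the tumors defining your baseline would therefore have spent three weeks under pressure on exactly the signals you want to describe.

I can see why the gap before collection seems sufficient. With a half-life of a few hours, the drug should be long gone after ten to twenty days, and I would not expect any direct inhibition to remain. Matching endpoint volume limits differences due to size, while immediate, identical fixation protects the labile phosphates. Your randomization, blinding and staining controls take care of the main measurement concerns.

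But clearing the drug does not necessarily return a tumor to its untreated state. Treatment may favor cells with stronger Src signaling or less dependence on it, or leave changes in the stroma and vessels. The tumor you collect grows from whatever remained. The dose is modest and recovery could be complete, so I cannot tell you that the staining will shift, or in which direction. Still, nothing in your design rules it out, and total-protein stains would not tell you what the phosphorylation would have been without treatment.

That matters especially because you are using both the mean and the spread. A shift in three of six tumors would move the center and probably widen the range, and the core would carry that error into every later comparison. Checking the arms against each other would offer little reassurance, because three against three could easily miss a meaningful difference. Triplicate cores improve your estimate for each tumor, but they add no independent animals.

I am confident that the saving is not worth that uncertainty in a lasting reference, particularly as the vehicle arms will probably contain enough tumors without any extra mice. Please change the request to six vehicle tumors per model, making up any shortfall with untreated tumors collected the same way, and keep the rest of your protocol as it is.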